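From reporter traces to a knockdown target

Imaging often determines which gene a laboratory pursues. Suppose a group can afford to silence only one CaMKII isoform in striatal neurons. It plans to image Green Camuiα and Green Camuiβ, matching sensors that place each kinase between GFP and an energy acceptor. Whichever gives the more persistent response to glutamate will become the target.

Persistence depends on phosphorylation between neighbouring subunits, so this ranking presumes properly assembled sensors. Green Camuiβ produces a large undersized fraction in cleared HEK293 lysate, where Green Camuiα is full size. Its state in neurons remains an open question, but similar behaviour could misdirect the project.

Run striatal extracts on a size-exclusion column, comparing the β sensor with singly tagged β and a full-complex marker such as GFP-tagged α. Late peaks reveal smaller species. Blot supernatants and pellets for tagged fragments. Choose the target only with sensors that prove intact and fully assembled.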